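Six days into treatment with an inhibitor of the enzyme MTAP, some cancer cell lines seem untouched, although a known sensitive line is already responding. By day twelve they too are strongly inhibited, having possibly bought time by making extra enzyme. An endpoint suited to quick responders mislabels slow ones.

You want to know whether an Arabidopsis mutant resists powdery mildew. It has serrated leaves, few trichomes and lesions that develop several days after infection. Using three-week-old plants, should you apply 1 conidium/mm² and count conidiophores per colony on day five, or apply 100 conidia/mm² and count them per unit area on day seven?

| Cancer cells | Leaves |
|---|---|
| Day-six reading | Day-five count |
| Delayed inhibition | Delayed necrosis, probably restricting the fungus |
| Sensitivity overlooked | Resistance overlooked |

The first option therefore risks a false negative. The table leaves out one fact about mildew: heavier inoculation can hasten and enlarge lesions, so this resistance may depend on density as well as time.

Choose the second option. Inoculate mutant and wild type together at about 100 conidia/mm². On day seven, stain at least ten leaves per genotype, from separate plants, with trypan blue. Count conidiophores per mm² in five random fields per leaf, keeping necrotic ones. Run the sparse assay beside it to distinguish early resistance from late.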